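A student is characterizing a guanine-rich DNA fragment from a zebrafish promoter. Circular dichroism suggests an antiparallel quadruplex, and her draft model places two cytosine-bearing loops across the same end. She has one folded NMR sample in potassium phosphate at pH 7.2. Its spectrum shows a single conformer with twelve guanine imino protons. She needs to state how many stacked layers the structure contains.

**1. Her key step is to titrate the folded sample to below pH 6. Why?**

Loop cytosines may form C•C pairs on an end quartet. Near neutrality, their protonation exchange can erase that quartet's four imino signals, so four layers look like three. Acid favors the protonated pairs and can restore the signals, whereas loop motion may persist even below 0 °C.

**2. How should she obtain the count?**

She should take spectra at 25 °C at about pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, never reannealing between them. In the fullest spectrum, she divides the conformer's total Hoogsteen imino area by four times its mean resolved one-proton area. Alkaline points offer only support, since solvent exchange also removes iminos.

**3. When does that answer hold at pH 7.2?**

It holds only if the fold survives, so she checks that the aromatic fingerprint persists and no new conformer appears. Cyclic H1–H8 NOEs then confirm each layer. These checks matter because the explanation rests on little evidence, and her fold may hide nothing.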